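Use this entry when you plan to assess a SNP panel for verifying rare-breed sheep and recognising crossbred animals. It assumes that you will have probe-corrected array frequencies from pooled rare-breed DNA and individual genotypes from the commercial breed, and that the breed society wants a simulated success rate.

1. Genotype one pool's sheep separately and compare panel Fst both ways against the commercial breed. Array pools can inflate Fst despite probe correction, as they do in salmon. Adjust only if pooled Fst is higher.
2. Convert pooled zeros and ones to 0.025 and 0.975, since the next step needs positive parameters.
3. Replace each pooled frequency f with the first Beta(200f, 200(1 − f)) draw nearer the commercial frequency. This reduces divergence, though its predictive benefit is unproven.
4. Simulate both versions and require both to pass, so that approval doesn't rest on exaggerated differences.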